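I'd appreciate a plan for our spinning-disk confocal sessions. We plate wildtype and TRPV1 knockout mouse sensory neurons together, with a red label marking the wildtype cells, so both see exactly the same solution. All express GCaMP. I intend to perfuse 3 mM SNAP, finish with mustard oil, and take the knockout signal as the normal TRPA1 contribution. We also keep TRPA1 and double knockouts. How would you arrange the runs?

Sharing a coverslip equalizes perfusion, but the knockout cells have still lived without TRPV1. That can nearly eliminate their TRPA1 response to SNAP despite a convincing mustard oil signal. Estimate the normal contribution from acutely blocked wildtype cells, which should keep most of it.

Begin with a pilot of all genotypes, measuring peak height and the fraction responding over five minutes. This collapse is not well replicated and labs report mixed findings. Nor is it a rule for weak stimuli, as plenty of knockout cells respond to hemin or lidocaine.

The essential run uses 1 µM BCTC, started three minutes before SNAP. Confirm that fast responses vanish, then compare red and unlabelled cells for onsets beyond about a minute. If only red cells respond, suspect impaired TRPA1 in their neighbors. Verify the channel on another coverslip with 100 µM AP-18.

Finally, compare untreated coverslips with ones given 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Partial recovery favors a supporting role for TRPV1, as long as treated double knockouts respond to ATP but stay at background with SNAP.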